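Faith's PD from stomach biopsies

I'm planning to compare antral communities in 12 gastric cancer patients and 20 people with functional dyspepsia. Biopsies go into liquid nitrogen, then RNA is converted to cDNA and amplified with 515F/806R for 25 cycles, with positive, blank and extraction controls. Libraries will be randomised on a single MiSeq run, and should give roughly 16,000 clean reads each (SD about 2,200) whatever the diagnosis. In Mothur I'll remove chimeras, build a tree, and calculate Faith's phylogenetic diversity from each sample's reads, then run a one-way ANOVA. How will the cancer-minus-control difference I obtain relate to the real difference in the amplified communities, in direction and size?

Faith's PD rises with read count, because deeper sequencing finds more rare branches, so using unrarefied reads deserves a thought. Here, though, both groups average 16,000 reads on one randomised run, and depth varies by only about 14%. At that depth the accumulation curve for a gastric biopsy should be fairly flat, so this variation adds a little scatter without favouring either diagnosis.

Your cancer-minus-control difference should therefore track the real difference in direction and approximate size, within the sampling error of 12 versus 20 people. Absolute PD will omit the rarest lineages in both groups. Run the ANOVA as planned and report the mean difference with its 95% confidence interval.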